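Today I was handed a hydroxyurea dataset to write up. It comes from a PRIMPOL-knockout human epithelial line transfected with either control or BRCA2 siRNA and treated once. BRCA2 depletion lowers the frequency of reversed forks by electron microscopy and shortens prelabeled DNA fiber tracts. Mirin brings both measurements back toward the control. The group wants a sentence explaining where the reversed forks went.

A hasty sentence based on the low count alone would say that these cells need BRCA2 to reverse their forks. That would confuse the number surviving with the number formed, and the mirin rescue points to loss after formation.

Can I take that rescue at face value? It becomes ambiguous when PRIMPOL repriming competes strongly with reversal, as it can after a genotoxic pre-dose. Mirin then suppresses detectable gaps and may shift forks toward reversal, raising the count even where little was degraded. But this line has no PRIMPOL, so there is no PRIMPOL repriming for the drug to redirect. The fibers agree with the ordinary reading, since previously made DNA is lost and mirin prevents the loss.

I will check replicate agreement and the knockdown blot, then plot the data as usual. No extra experiment is needed. My sentence will say that the results support MRE11-dependent degradation of reversed forks when BRCA2 is depleted.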